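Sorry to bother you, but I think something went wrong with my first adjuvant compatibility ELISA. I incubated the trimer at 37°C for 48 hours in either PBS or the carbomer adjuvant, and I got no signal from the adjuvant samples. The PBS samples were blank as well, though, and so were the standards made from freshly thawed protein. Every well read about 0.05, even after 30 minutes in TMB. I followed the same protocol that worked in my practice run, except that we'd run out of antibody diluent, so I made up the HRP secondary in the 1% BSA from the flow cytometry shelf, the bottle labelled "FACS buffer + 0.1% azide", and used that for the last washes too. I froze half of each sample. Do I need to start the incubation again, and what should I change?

No, you shouldn't need to repeat the incubation. The azide almost certainly inhibited the HRP, which explains why even the fresh standards were blank. It's a common slip, and your frozen halves never touched that buffer.

1. Make fresh 1% BSA in PBS with 0.05% Tween 20 for the diluent, and use your usual azide-free wash buffer.

2. Discard the diluted secondary and prepare more from stock. Add a drop of the new dilution to 100 µL of TMB, which should turn blue within a minute or so. If it doesn't, try fresh TMB, then another vial of conjugate.

3. Run a strip of standards and blanks before thawing your samples.

4. Once that works, thaw the samples on ice, mix gently and run them in duplicate on a new plate. Include trimer freshly mixed with adjuvant to check for assay interference.

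5. Freeze and thaw a portion of that fresh mix as another control, because freezing in carbomer could itself affect the trimer.

If that frozen control loses signal while the unfrozen mix is fine, repeat the 48 hours and assay without freezing. Otherwise, you can compare your saved samples as planned. If only the incubated adjuvant samples stay blank, that may be a real result, since warm carbomer-lecithin can break down HIV Env trimers within days. You would then check with a native gel and earlier time points. If you have protein to spare, starting a backup incubation today would save you the wait.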